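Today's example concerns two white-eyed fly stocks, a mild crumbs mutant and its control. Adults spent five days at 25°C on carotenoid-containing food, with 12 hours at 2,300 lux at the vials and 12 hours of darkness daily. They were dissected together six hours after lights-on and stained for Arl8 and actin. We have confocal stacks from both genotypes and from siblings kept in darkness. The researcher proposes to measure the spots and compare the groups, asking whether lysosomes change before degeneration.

Arl8 compartments in photoreceptors reflect the light the animal has received. In this mutant, their enlargement depends on light and vitamin A, probably because rhodopsin turnover burdens the degradative pathway. Trouble can arise when someone shelters white-eyed flies at a few hundred lux, where the difference may never develop. That failure is inferred, since the minimum effective brightness is unknown. Trouble also arises under constant bright light, when controls form clusters too.

Now look at how our flies lived. They had 2,300 lux by day and darkness by night. That falls within the 2,100–2,500 lux range that reveals the change while leaving this retina intact for ten days. Neither problem applies, so the researcher should go ahead with the stacks she has.

Begin with the routine image checks. Find the rows of Arl8 compartments near the rhabdomere bases in controls, and confirm in the actin channel that mutant rhabdomeres are intact.

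Next, use that actin channel to outline ommatidia lying lengthwise, choosing slices at least 1 µm apart. Within each outline, detect spots at least five standard deviations above the mean Arl8 intensity.

Then average spot size and intensity for each stack, and divide each value by the control mean from the same experiment. Group stacks by retina for the statistics, because repeated views of one retina are not independent. Do not expect spot counts or aspect ratios to distinguish the genotypes.

Finally, analyze the dark-kept siblings in the same way. A light-dependent increase should be absent there.

If the mutants from the light cycle have larger, brighter compartments and intact rhabdomeres, take the result at face value: lysosomal morphology changes before degeneration. Whether degradation is impaired, or whether the change causes later damage, requires other experiments. A different mutant would need its own exposure pilot, but these flies were housed appropriately for the question.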